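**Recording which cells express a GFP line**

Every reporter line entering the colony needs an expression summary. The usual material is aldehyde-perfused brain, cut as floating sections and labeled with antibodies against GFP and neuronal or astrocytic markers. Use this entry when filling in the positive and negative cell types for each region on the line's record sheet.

1. Pair adjacent sections before recording any negative, because fixed astrocytes expressing GFP can look blank beside bright neurons.
2. Before blocking, heat one of each pair (80°C, 15 minutes) in 0.1 M Tris, pH 8.0, plus 50 mM glycine. This probably exposes masked epitopes.
3. Cool, rinse, then stain and image both alike. Include transgene-negative tissue in each treatment, since heat can change background.
4. Compare GFP-positive fractions for each cell type, because supporting evidence is limited. Keep heating if a fraction rises while negative tissue stays blank.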